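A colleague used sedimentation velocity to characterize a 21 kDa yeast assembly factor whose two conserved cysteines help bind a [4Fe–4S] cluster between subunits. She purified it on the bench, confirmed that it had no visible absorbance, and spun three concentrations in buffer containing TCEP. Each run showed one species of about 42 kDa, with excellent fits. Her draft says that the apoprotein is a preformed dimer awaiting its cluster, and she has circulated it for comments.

Data like these arise whenever two chains are held together tightly, whether by their own surfaces or by a metal picked up during expression or purification. Zinc can occupy the cysteines meant for the cluster, contributes no color, and stays bound when TCEP reduces disulfides. An entire preparation can be paired this way. The ultracentrifuge then reports the right mass without revealing that the metal-free protein would be half as large.

Before the draft claims a preformed dimer, I recommend the following work.

Most importantly, incubate a portion overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0. A short exposure to EDTA may not do the same job. Exchange it into degassed, metal-free reducing buffer, since the chelator absorbs in the ultraviolet, and spin it beside untreated protein at the same concentration. A new 21 kDa species would point to a metal link.

Next, replace the two cysteines with alanines and confirm the fold by circular dichroism. If this variant sediments as a monomer with or without treatment, the link lies at those residues.

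Then reconstitute the chelator-free wild type and the variant overnight without oxygen, using 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. Desalt and size them immediately, preferably by anaerobic gel filtration, as the cluster may decay during a long spin. Look for a colored dimer in the wild type alone, and expect some colorless monomer.

Finally, determine iron and acid-labile sulfide. With cluster confined to dimers, occupancy is the bulk iron per two chains divided by four times the fraction of protein in dimers.

Agreement would reverse her conclusion: the cluster creates the dimer. Support for this explanation is narrow and the metal is inferred, so she should obtain elemental analysis before and after treatment. A dimer that withstands both confirmed stripping and mutation would support her draft.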